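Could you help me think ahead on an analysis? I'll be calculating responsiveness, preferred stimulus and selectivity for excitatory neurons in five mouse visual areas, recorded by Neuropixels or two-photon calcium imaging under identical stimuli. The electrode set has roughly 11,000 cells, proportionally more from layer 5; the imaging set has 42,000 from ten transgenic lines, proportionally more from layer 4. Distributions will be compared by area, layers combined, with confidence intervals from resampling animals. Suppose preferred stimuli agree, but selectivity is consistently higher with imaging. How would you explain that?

Let's start with what each method measures. Electrodes count spikes, whereas calcium indicators respond disproportionately to bursts, and isolated spikes often vanish into noise. If we pass a tuning curve through that transformation, its peak stays put while its flanks shrink, giving the same preference with higher selectivity.

Could layer composition do it instead? Layer 5 cells tend to be more active and broadly tuned, and resampling animals won't remove that bias. But we must multiply the layer difference by the sampling imbalance. As a rough illustration, a 0.15 selectivity difference and a 20-point imbalance shift the mean by only 0.03, so this is unlikely to explain a substantial gap.

We should also ask which cells get counted. Spike sorting misses quiet, often selective neurons, and contaminating spikes flatten tuning. Imaging's responsiveness threshold favours cells with strong, distinct peaks. Both probably widen the gap.

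We would therefore attribute the difference mainly to the methods, with calcium signals and event detection sharpening apparent tuning and cell selection contributing. To check, we can run the recorded spikes through a calcium model and the imaging pipeline, then match layer proportions. We expect the model to close much of the gap and layer matching to close little.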